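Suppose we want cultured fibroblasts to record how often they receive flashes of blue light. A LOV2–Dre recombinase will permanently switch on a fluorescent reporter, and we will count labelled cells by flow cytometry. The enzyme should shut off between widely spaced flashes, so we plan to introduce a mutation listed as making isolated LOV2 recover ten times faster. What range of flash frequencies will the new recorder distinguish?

The listed rate cannot set that range, and the mutant may label cells without any flashes. In LiCre, a LOV2–Cre fusion, both fast and slow recovery mutations often cause pronounced dark activity in yeast. T418S still switches, but its inferred deactivation is at most about twice as fast, against more than tenfold for isolated LOV2 recovery in a different assay. Laboratories differ in their findings, so Dre needs its own test.

Build several variants and grow each beside the parent, with and without flashes, for the same time at the same temperature. Report dark labelling separately, and discard variants that leak or fail to respond. Whether leak reflects a loosened dark fold or stray room light, it writes a permanent false record.

Compare the remainder with the parent at periods of 10 and 60 seconds, illuminating for 10–50% of each period. A faster variant should lag under sparse light and catch up as illumination increases. Calibrate the recorder with a variant that shows this pattern and acceptable dark labelling, or with the parent if none does.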